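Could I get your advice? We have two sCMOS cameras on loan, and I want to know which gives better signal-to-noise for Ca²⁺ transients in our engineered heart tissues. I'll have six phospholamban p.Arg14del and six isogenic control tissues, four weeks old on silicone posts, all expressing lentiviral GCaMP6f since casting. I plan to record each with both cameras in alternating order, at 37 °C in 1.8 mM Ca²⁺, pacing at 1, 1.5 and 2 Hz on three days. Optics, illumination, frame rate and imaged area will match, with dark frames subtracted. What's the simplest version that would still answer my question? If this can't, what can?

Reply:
Because every tissue is recorded with both cameras, each serves as its own reference, and much of your biological replication can probably go. What matters is whether anything you drop could reverse the ranking.

Genotype could do so only through the signal it presents. The p.Arg14del tissues may have different transient amplitudes or kinetics, but the sensor just receives photons. Read noise matters most in dim samples and quantum efficiency in brighter ones, so covering your brightness range is more useful than having six of each genotype. Pacing works similarly. At 2 Hz, incomplete relaxation will probably give the smallest excursions, making it a demanding test, and slower rates are unlikely to favour a different camera at the same frame rate.

Then there is change between recordings. GCaMP6f bleaches, and tissues can run down outside the incubator, but short recordings at 37 °C should keep both effects small, and your alternating order shares them between cameras. Four weeks of indicator expression may have affected calcium handling, which could matter for a disease comparison, but both cameras see the same tissue with the same history. Repeating on three days would mostly sample tissue maturation and expression changes, since cooled sensors vary little from day to day.

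Contraction on the posts also adds motion to the fluorescence trace. With the same area imaged, that contribution is common to both cameras and is part of the signal you will really be working with, so I see no need for a motion uncoupler.

I would use four tissues spanning dim to bright, two per genotype, in one session at the fastest of your rates that they all follow. Record about twenty beats per camera, keeping your matched settings, alternation and dark subtraction. Within each tissue, compare transient amplitude divided by the standard deviation of the detrended diastolic signal. I'm quite sure this will reveal any difference worth paying for, and if neither camera consistently wins, choose on price and convenience.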